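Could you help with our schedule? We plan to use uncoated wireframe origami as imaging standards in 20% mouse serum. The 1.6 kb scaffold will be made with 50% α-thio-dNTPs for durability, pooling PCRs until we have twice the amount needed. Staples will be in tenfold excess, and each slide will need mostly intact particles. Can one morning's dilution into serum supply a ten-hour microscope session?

Most people would ask whether modified nucleotides will leave you short of scaffold, but your pooling covers that.

My concern is that the timetable relies on a strong treatment chosen without trying a milder one. Useful output often rises and then falls as a processing step is intensified. Bacterial extracts behave this way: sonication is needed to open the cells, but too much lowers protein synthesis, possibly by releasing interfering material.

For you, the overdone step is substitution. At 50%, the polymerase still works, but the particles fold badly and degrade readily, perhaps because base pairing weakens. You would be booking a day's imaging around standards that are defective from the first slide, and might blame the microscope.

Make the scaffold with 20% instead, using 160 µM normal plus 40 µM α-thio nucleotide for all four bases. The best survival lies around 15–20%. Even 35% impairs folding, and raising your staple excess brings no visible gain. Compare the particles with an unmodified batch by atomic force microscopy before booking. At the optimum, expect only about half to last ten hours, although that is twice the unmodified figure. Since you need most of them intact, keep the stock in folding buffer and dilute a fresh portion for each slide.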